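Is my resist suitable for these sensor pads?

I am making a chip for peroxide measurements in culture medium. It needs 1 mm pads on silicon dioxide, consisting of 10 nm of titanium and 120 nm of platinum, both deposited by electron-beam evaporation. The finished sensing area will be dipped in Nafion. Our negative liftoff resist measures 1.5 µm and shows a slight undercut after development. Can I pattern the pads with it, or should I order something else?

Your current resist is suitable.

The case that calls for much taller resist on such chips is liftoff of spin-cast Nafion. A dilute dispersion starts out hundreds of times deeper than the film it leaves, so shallow resist can remain flooded while a connected skin forms. There, 15–20 µm walls are a sensible starting point because they help the pads separate during drying.

Your pads are evaporated. The metal condenses directly as a solid, with no liquid stage to flood the pattern, so the relevant height is simply the 130 nm stack. Your resist is more than eleven times that, comfortably above the usual guideline of about three. The undercut also shadows the sidewalls from the arriving metal. The later Nafion dip has no bearing on this choice, because the resist will already be gone.

Go ahead in the ordinary way.

1. Clean and dry the wafer, then apply your 1.5 µm resist.
2. Bake, expose and develop with the settings that gave you the undercut.
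3. Check that the openings are clear, and remove residue with a brief oxygen plasma.
4. Evaporate the titanium and then the platinum without breaking vacuum. Keep deposition close to normal incidence, and avoid overheating the resist.
5. Soak the wafer in the resist supplier's recommended remover until the unwanted metal releases, agitating gently as needed.
6. Rinse in fresh remover and then isopropanol before blowing dry. Keep the surface wet until loose flakes have washed away.
7. Look for missing pads or leftover metal under a microscope, and confirm a step of about 130 nm with a profiler.

If you find upright metal fences along the edges, check the undercut and the deposition angle, since fences usually mean that metal reached the sidewalls.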